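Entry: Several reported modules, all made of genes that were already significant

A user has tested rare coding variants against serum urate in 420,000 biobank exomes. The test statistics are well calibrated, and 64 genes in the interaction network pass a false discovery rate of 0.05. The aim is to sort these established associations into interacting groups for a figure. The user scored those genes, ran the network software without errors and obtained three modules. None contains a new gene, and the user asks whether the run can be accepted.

Calling this a failed run would be a mistake. HotNet2 mainly picks connected genes from those given heat, so an output drawn entirely from the input is normal.

A strict input cutoff does cause trouble in small discovery studies, where only a handful of genes reach significance and many causal ones sit just below. There, the remedy is to admit network genes at a false discovery rate below 0.5, or the top 20 if fewer pass. This cohort, however, has already yielded 64 significant network genes. That is ample for the program, and they are the very genes the user wants to group. Relaxing the cutoff would mix doubtful associations into the figure.

Keep the 0.05 cutoff, with heat of −log p for those 64 and zero elsewhere. Check the significance of the subnetworks, present all four edge thresholds and note which groupings hold throughout. List the significant genes that joined no module alongside the figure, since their associations still stand. No rerun is needed.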